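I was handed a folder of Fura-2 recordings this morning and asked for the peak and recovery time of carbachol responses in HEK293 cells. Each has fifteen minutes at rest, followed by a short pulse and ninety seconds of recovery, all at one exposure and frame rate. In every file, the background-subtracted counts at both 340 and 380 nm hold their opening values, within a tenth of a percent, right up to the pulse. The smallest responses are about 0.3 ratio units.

Can I use a constant baseline? That goes wrong when the two signals fade at different rates, so that the resting ratio moves underneath the response and distorts its height and decay. In that case I would need to fit an exponential to the pre-stimulus ratio and project it forward to correct the traces.

Here, though, neither channel fades measurably in fifteen minutes, and the response takes only a tenth as long under the same light. Any change hidden within that tolerance is tiny beside 0.3 ratio units. There is nothing to correct, so I will do the ordinary analysis.

For each cell, I'll average the resting ratios, dropping values more than two standard deviations out, and subtract that mean. I'll read off the peak A and its time tp, then fit A·exp[−(t − tp)/τ] to the fall. I still want to look at the residuals, adding a constant if there is a plateau, and to be wary of long decays in dim cells. Then I can send back A and τ.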